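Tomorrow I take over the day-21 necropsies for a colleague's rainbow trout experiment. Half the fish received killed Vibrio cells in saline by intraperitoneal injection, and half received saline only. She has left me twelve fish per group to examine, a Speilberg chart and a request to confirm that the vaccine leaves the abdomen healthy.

Her chart mostly answers whether organs adhere. Even without oil, trout can develop pigment with no adhesions, and the chart disregards pigment below grade 5. I'll add separate 0–3 ratings for each (none, single, moderate, extensive), looking closely at fat beneath the needle mark.

That still leaves fluid and fibrin uncounted. I'll check for swollen bellies before opening, note any fluid, and fix injection sites, anterior kidneys, spleens, livers and hearts for martius scarlet blue staining. Saline fish get identical scrutiny, because pigment and fibrin can appear without vaccine.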